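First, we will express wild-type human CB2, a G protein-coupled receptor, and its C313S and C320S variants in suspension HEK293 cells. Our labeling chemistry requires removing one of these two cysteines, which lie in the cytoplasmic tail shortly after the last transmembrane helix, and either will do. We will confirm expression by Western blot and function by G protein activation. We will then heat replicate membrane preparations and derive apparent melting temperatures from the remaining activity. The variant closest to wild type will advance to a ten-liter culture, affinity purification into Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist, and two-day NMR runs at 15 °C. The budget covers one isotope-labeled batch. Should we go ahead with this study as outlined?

Replacing one tail cysteine with serine is a small change outside the ligand pocket. It could still reduce expression or coupling, but the Western blot and G protein assay would expose a serious loss, so neither needs another safeguard.

The receptor is next heated in membranes, where the bilayer supports its transmembrane bundle and the short amphipathic helix that follows. Cysteines in this region commonly carry palmitate or contribute hydrophobic contacts, and serine would weaken either kind of anchoring. The two positions need not contribute equally. Surrounding lipid can compensate for such a defect, so both variants could melt close to wild type, with their order decided by noise.

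Purification then strips away most of that lipid. In Façade-TEG, the same segment must pack against a small, rigid steroid assembly, and a previously hidden weakness could promote unfolding or aggregation. Cholesteryl hemisuccinate and agonist should stabilize both variants, but need not do so equally. The membrane ranking therefore measures stability with a support that the NMR sample will lack. Inactive receptor also retains its affinity tag and can copurify, so a good protein yield would not establish a good sample.

Two days at 15 °C is mild for a well-folded, agonist-bound receptor, making acquisition temperature a small concern by itself. Cooling would not, however, restore protein damaged during extraction. As outlined, the first evidence of such damage would come from the only labeled batch, even though the other variant would have suited the chemistry equally well.

The study should proceed with a changed selection step. A different ranking in detergent is a credible risk, though not a certainty, and the membrane assay cannot exclude it. Purify small unlabeled batches of both variants and wild type into the exact NMR formulation, then compare active receptor recovered immediately and after two days at 15 °C. Commit the ten-liter culture to the variant that retains the most functional protein under those conditions.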